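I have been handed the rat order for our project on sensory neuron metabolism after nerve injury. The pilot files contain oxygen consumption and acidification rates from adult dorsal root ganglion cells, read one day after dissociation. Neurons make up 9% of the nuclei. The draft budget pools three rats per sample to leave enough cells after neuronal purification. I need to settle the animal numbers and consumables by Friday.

The order depends mostly on whether we need to purify, and we probably don't. Counting nuclei makes the glia look important, but in these overnight cultures they can add very little to either oxygen use or acidification, probably because the neurons are so much bigger. Purifying could triple our order and lose large neurons.

That expectation has thin support, so I'll budget for a check first. We'll plate on bare plastic and, soon afterward, rinse some sister wells repeatedly with medium. Most neurons come off while the other cells hold on. Next day we'll assay both sets together, then stain with NeuN and DAPI to confirm that plenty of non-neuronal cells stayed.

For each background-corrected readout, resting and stimulated, their share is (rinsed rate / mixed rate) × (non-neuronal count in mixed wells / non-neuronal count in rinsed wells).

Injury can activate glia, so an injured rat belongs in this check. If the share is too small to explain the effect we're seeking, I'll drop purification and base the order on injured and control pairs.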